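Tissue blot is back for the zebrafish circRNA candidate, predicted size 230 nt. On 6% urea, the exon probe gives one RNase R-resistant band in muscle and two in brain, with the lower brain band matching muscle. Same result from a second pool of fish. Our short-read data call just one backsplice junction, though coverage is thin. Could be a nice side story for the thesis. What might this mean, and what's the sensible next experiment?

My best bet is two circles sharing one backsplice junction, with the brain form retaining an intron or including an extra exon. Neural microexons are common, and junction calls wouldn't distinguish these isoforms. With thin coverage, a second backsplice site is also possible, though you'd need its junction sequence to claim it. The other contender is one RNA in two forms, since circles usually run above their nicked counterparts on urea gels, and some linear RNAs survive RNase R.

I'd do RT-PCR on RNase R-treated brain and muscle RNA, using random hexamers and back-to-back divergent primers within the probed exon, so you amplify the whole circle. Include no-RT controls, resolve on 8% native acrylamide, then clone and sequence the products. A brain-specific insert or second junction would identify the isoform. Watch for products about 230 bp longer than the main one, which are probably rolling-circle copies.

If both tissues give the same sequence, anneal an antisense DNA oligo, cut with RNase H and repeat the blot. Circular and nicked forms should lose the upper band, whereas circles of different lengths give two linear bands. An ordinary linear transcript gives shorter fragments. Run a 230 nt linear transcript alongside, since you can't size circles against a linear ladder. If both uncut bands run above it and merge at 230 nt after cutting, they might be one circle differing in folding or base modification, since small circles may keep some structure in urea.

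If you find extra sequence, a blot probing it specifically would make a convincing thesis figure.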